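A hasty reader would assume that anything still binding the protein carrier TRC40, after its greasy groove has been spoiled with negative charges, must attach elsewhere. Yet while ordinary cargo drops away, certain proteins may stay in that groove, possibly held by the new charges. A part labelled inactive can still be working.

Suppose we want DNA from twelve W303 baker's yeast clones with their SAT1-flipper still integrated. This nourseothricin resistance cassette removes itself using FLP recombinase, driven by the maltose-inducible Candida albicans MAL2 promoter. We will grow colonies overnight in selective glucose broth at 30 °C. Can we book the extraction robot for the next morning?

That booking trusts an uninduced promoter much as our reader trusted a spoiled groove. The mechanisms differ, but here too some activity survives. The promoter leaks in this yeast, probably producing a steady supply of drug-sensitive cells. Morning may bring thin cultures, and correct clones may be discarded as false.

What no analogy could tell you is that these cells, which grow poorly in nourseothricin broth, can be propagated on agar. Streak them on YPD plates with 10 or 75 µg/mL nourseothricin, allow two to three days, then patch onto the same medium for another one or two. Book the robot three to five days out, and supply it with patches scraped into water.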